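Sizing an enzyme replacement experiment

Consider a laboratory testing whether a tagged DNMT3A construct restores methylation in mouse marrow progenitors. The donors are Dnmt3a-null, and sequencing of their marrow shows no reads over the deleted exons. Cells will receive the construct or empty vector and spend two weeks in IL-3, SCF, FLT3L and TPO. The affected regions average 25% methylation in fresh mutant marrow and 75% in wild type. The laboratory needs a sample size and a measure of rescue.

The expected control depends on the genotype. Hypomethylated progenitors that retain functional DNMT3A, such as Dnmt3b-null cells or R878H heterozygotes, partly remethylate in cytokine culture without any added gene, probably because DNMT3A expression stays high. That narrows the gap available for rescue. The donors here have no DNMT3A, so their empty-vector cells should stay near 25%, and the ordinary calculation from fresh values is appropriate.

First, define the regions by comparing fresh mutant with fresh wild-type marrow. Use this same set for all cultured samples.

Second, choose the smallest effect worth detecting. The full 50-point gap is available. If restoring two fifths of it would make the construct useful, the target difference, d, is 20 points.

Third, estimate the standard deviation, s, between cultures from different mice. For two independent groups, 80% power and a two-sided significance level of 5%, each group needs about 16s²/d² mice. An assumed s of 10 points gives four. This approximation runs low for small groups, so finalise the number with a calculation based on the t distribution. No allowance for recovery in the control is needed.

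Fourth, culture the empty-vector and tagged-construct arms side by side, with untagged wild-type DNMT3A as a positive control. A cofactor such as DNMT3L cannot fill that role, because it needs DNMT3A to act. Collect all arms on the same day.

Fifth, test the treated cells against the empty-vector cells and express rescue as (treated − control)/(75 − control). With the control near 25%, this is essentially the fraction of the original defect corrected.

Finally, confirm as routine quality control that the deleted exons still lack coverage in the cultured samples. Cells that escaped deletion would be the first thing to look for if a control unexpectedly gained methylation. With the deletion confirmed, the gain in the treated arm can be read directly as the work of the construct.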